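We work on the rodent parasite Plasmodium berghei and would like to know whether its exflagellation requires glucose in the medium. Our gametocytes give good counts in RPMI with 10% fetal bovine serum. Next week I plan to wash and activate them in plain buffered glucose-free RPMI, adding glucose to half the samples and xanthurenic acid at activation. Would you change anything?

I would retain a trace of serum. In P. falciparum, serum-free medium makes exflagellation inconsistent even with glucose, which spoils the positive control. However, 10% human serum carries enough glucose to mask dependence. Using 0.1% avoids both problems, adding about 5 µM against a half-maximal requirement near 100 µM.

Those figures may not transfer to your species or serum. Try 10%, 1%, 0.1% and zero throughout washing and activation, with and without glucose, in three independent preparations. Look for a level giving consistently full counts with glucose and none without.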